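When two properties both push a measurement upward, a group well supplied with one will appear well supplied with the other.

Finches that hear recorded song switch on an activity marker in the brain. Many also start hopping, which switches on that marker in additional regions. Unless still listeners are compared with still controls, the map of hearing comes out too large.

Genes with certain biological functions tend to have many interaction partners. A list of disease genes rich in such functions will look highly connected, whether or not disease has anything to do with it. Fair controls need the same functional makeup.

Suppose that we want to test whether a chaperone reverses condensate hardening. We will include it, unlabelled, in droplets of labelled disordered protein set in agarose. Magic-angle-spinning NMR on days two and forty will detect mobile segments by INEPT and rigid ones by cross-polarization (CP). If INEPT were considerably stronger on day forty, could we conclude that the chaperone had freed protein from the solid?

The two ages may differ in a second signal-raising property, whose effect would be credited to the treatment. Tumbling speed corresponds to the hopping or the functional makeup, and could make an idle chaperone look effective. Because we cannot select matched molecules, we have to correct for it.

Even untreated droplets can develop stronger, sharper INEPT peaks over weeks while holding more solid, probably because their remaining liquid tumbles faster. Laboratories have had mixed results, so check before claiming reversal:

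1. Age chaperone-free droplets in the same geometry.
2. Record both spectra from packing, since solid can form within hours.
3. Sample weekly and fit each signal separately. INEPT may rise after CP settles.
4. Measure proton and carbon transverse relaxation, and correct INEPT areas for transfer losses.
5. Run supernatant gels on parallel samples to look for fragments.
6. Infer reversal only if CP falls and corrected INEPT rises, beyond both the control's changes and roughly 10% session uncertainty.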